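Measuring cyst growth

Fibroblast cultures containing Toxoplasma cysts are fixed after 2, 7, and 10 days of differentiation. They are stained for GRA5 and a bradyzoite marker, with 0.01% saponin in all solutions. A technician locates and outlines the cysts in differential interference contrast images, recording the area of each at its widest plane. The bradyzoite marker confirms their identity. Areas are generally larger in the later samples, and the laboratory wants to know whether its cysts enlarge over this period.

Most people would begin by plotting area against age, and here that is the right analysis. Calculate the median cyst area for each independent culture on each day, then compare ages using cultures as the replicates. If diameter is easier to interpret, convert each area A to an equivalent diameter, d = 2√(A/π).

Keeping saponin in all solutions causes trouble when a conclusion depends on where a membrane protein appears. Mature cysts can lose peripheral GRA5 during such staining, while young cysts mostly retain it. Had GRA5 rims been used to select or outline cysts, many older ones could have been missed or drawn too small. Preserving those rims would call for just 10 minutes of saponin and detergent-free solutions afterward, with more thoroughly permeabilized companions for lectin staining of young walls.

In this case, both selection and outlines came from transmitted light. A cyst that has lost its GRA5 rim is still found and measured in that image. The existing coverslips therefore answer the question, and a consistent increase in area can be reported as enlargement.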